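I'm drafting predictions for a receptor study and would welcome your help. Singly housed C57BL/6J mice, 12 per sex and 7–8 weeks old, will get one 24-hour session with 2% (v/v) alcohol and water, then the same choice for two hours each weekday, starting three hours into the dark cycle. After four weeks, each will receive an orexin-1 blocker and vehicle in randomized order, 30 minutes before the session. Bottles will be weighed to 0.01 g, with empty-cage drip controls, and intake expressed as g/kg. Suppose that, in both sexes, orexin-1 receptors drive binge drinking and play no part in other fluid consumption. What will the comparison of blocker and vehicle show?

The prediction depends on whether these mice actually binge, meaning that they reach about 80 mg/dl blood alcohol. That takes roughly 2 g/kg or more in two hours. Offering water can lower alcohol intake somewhat, but C57BL/6J mice can still approach binge levels with a choice when the solution is strong enough.

The concentration is the much larger obstacle. A 2% solution contains about 16 mg of ethanol per ml, so a 25 g mouse would need over 3 ml, most of a day's fluid, in one session. A realistic intake of roughly 0.3 to 1 ml supplies only 0.2 to 0.6 g/kg, which is cleared about as fast as it is drunk. Removing the water would not close that gap.

Blocker and vehicle should therefore give similar, low alcohol intakes in both sexes, with water intake also unchanged. The procedure never produces the binge drinking that the receptors are assumed to drive, so this null result would not count against their role. To test it, use 15 to 20% alcohol and confirm blood levels after a baseline session. The blocker should then reduce alcohol intake selectively.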